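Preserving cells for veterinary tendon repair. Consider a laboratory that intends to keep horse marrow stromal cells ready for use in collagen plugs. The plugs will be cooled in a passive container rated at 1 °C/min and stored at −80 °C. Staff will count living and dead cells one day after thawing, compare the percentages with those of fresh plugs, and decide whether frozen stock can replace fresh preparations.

Recovery has three components: cells must stay alive, increase in number and resume their work. An early stain captures only the beginning of the first. Some hydrogel-encapsulated stem cells pass it while secreting poorly, and then die more often over the following days. That is reason to follow equine plugs for longer.

Begin with the equipment, since containers sharing a rating can differ threefold in cooling time. Place a probe in a vial of medium within the loaded container and time the fall from −10 to −40 °C. Dividing 30 by the minutes elapsed gives the rate in °C/min. If repeated runs give much more than 1, freeze half of one batch in a slower container. Faster containers have been linked to poorer recovery without proof that speed is responsible.

Whatever the rate, compare thawed and unfrozen plugs at 24 and 96 hours. Measure dead fraction, cell numbers adjusted for shrinkage, and a protein that the fresh plugs reliably secrete. Adopt a procedure under which death stays level, numbers climb and the protein accumulates.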